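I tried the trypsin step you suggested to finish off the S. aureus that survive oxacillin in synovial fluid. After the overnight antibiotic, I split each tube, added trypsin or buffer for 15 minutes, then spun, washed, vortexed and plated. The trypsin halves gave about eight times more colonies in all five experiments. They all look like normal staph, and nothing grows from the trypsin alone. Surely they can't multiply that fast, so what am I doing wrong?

You're probably doing nothing wrong, and you're right that three doublings in 15 minutes is implausible. S. aureus forms fibrin-rich aggregates in synovial fluid, and each gives one colony however many live cells it holds. Trypsin breaks them apart, so it has most likely revealed survivors you were undercounting. It wouldn't be expected to kill staph by itself, so suggesting it as a finishing step was my mistake.

Better pelleting after digestion could also contribute. You can distinguish the two in one run:

1. Examine both halves by phase contrast or Gram stain. Clumps in buffer and mostly single cells or small clusters in trypsin would support dispersal.
2. Plate dilutions of both halves before spinning, and plate the supernatants afterwards. A gap before spinning points to dispersal, while many cells in the buffer supernatant point to losses. If so, dilute the fluid in PBS before centrifuging.

To test whether dispersal helps oxacillin kill, change the order:

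1. Form aggregates as usual, then set up untreated, trypsin, oxacillin and combination tubes.
2. Add trypsin at your current concentration 15 to 30 minutes before oxacillin, and leave both in overnight. Synovial fluid contains protease inhibitors, so check that the clumps haven't re-formed.
3. Give every sample, including time zero, the same final trypsin treatment before washing and plating. Otherwise, improved counting in the combination could hide improved killing.

It's worth trying 15, 30 and 60 minutes for that final digestion once, then using the shortest time at which counts plateau. If clumps persist, try proteinase K or brief bath sonication, checking viability on a broth culture. If well-dispersed cells still survive, they may be growing too slowly for oxacillin, and I'd try daptomycin with calcium at 50 mg/L.

Keep these five experiments, because they suggest your earlier counts underestimated survivors about eightfold. Earlier log kills need rechecking too, since the untreated controls were probably also clumped.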